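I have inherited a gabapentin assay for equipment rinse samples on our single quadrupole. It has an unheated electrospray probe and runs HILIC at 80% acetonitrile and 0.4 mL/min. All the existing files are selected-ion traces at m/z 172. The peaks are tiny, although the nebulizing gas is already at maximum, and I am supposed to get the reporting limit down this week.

I should scan through the column and look for m/z 213, the acetonitrile adduct. With an unheated spray, this much gas and liquid can leave almost nothing at 172 while total ion signal is strong. I'll step both flows down and log both intensities. Harder drying may not restore 172, so if 213 still dominates, I'll try quantifying on it with fixed settings. A severalfold gain is plausible, but I am extrapolating from little evidence. Without fragmentation I also have less selectivity, so blank rinses and low spikes will decide which ion I keep.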